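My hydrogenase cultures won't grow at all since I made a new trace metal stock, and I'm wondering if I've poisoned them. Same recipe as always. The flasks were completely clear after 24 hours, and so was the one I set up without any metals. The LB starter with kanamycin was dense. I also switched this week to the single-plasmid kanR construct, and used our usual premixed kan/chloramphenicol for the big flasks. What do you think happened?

It's almost certainly the chloramphenicol. Your new construct only confers kanamycin resistance, so the cells grew in the starter but were stopped by the premix. The flask without metals failed too, which points away from your stock.

1. Remake the medium with kanamycin alone at 50 µg/mL and your usual metals, then inoculate 1:100 from a fresh starter.

2. Alongside, set up three 5 mL tubes containing kanamycin with metals, kanamycin without metals, and the premix with metals. Only the premix tube should stay clear overnight.

3. If only the tube without metals grows, remake the stock. If none grows, check the base medium for a missing carbon source, magnesium or required supplement.

Label the premix for the old strain only, so it doesn't catch you again.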